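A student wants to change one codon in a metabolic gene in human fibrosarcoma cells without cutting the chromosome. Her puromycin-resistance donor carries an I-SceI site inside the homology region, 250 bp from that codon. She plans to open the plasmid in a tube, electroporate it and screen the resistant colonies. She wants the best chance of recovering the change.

**How should she deliver the donor?** She should electroporate it as a circle alongside a plasmid expressing nuclear-localized I-SceI. Cutting inside the cell can roughly triple resistant colonies per viable cell, whereas pre-cut DNA may yield no targeted clones.

**Where should the cut lie?** It belongs about 1 kb from the codon, flanked by homology, because closer edits often disappear during targeting.

**Will this hold everywhere?** It may not, since support is limited to one line, locus and protocol. She should compare both forms at equal total DNA and sequence her clones.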